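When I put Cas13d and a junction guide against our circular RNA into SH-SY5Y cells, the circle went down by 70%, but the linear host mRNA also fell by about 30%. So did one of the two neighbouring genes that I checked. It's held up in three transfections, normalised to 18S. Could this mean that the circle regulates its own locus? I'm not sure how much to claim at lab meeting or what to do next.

It could, but a Cas13d artefact is more likely. At lab meeting, I'd say that the circle falls reproducibly by 70%, with smaller drops in the host and one neighbour whose cause is untested.

These are the explanations, likeliest first:

1. The guide may also cut the linear mRNA, since each half of the junction matches it. Try two shifted junction guides, plus controls with either half scrambled. This alone wouldn't readily explain the neighbour.
2. Collateral cleavage or cell stress may be lowering many transcripts. Measure five or six genes on other chromosomes, and check viability and RNA integrity, although intact rRNA doesn't exclude collateral cleavage.
3. Normalisation could contribute, because 18S is so abundant that it tracks mRNA poorly, and 30% is only half a cycle. Use two or three stable mRNA references, bearing in mind that these can mask a global fall.
4. The circle may really regulate the locus. Reduced transcription should show up with intronic primers or 4sU labelling.

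Start with the distant genes and extra references on your existing cDNA, and confirm that your host primers lie outside the circularised exons. If distant genes fall too, the effect isn't specific to the locus. In that case, if the circle or host is abundant and you're using CasRx or DjCas13d, try hfCas13d, which tends to cut fewer bystander RNAs. That advantage may not hold in every system, so recheck the same genes.

If the distant genes hold steady, deplete the circle with junction siRNAs. I'd claim regulation only if that reproduces both drops and a resistant circle rescues them, although rescue can fail for effects in cis.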